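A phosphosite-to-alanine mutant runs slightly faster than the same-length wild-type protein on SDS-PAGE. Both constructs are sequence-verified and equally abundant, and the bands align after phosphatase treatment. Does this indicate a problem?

No, this is what you'd expect if the wild-type protein is phosphorylated at that site. Phosphorylation often slows a protein on SDS-PAGE by more than its added mass would predict, so removing the site makes it run faster. The bands aligning after phosphatase treatment shows that the difference depends on phosphorylation rather than on truncation or the substitution itself.

You can carry on with the constructs. For a figure, run both proteins side by side with and without phosphatase, adding a phosphatase plus inhibitor lane, and use a Phos-tag gel if you want clearer separation. Describe the shift as dependent on that residue, since the mutation could also affect phosphorylation at other sites.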